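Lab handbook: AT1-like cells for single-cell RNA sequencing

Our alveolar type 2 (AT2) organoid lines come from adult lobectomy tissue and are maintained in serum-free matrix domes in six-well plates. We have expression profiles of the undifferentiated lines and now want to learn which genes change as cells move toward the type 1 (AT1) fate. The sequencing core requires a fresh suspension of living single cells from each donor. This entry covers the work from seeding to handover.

1. Grow the organoids for about ten days to build up material, including spare domes for a pilot.

2. **Add a LATS inhibitor to complete expansion medium, leaving in CHIR99021, growth factors and the usual inhibitors.** This choice matters most. LATS inhibition activates YAP and induces AGER even in full medium. The customary withdrawal of Wnt activators and growth factors alongside it gives strong markers, but adult organoids can become small, vacuolated and hard to separate intact, costing cells and adding injury signals. Start with 10 µM TRULI, a dose borrowed from other protocols.

3. Treat for seven days, feeding every two to three. Darker, denser organoids and some attachment to plastic are expected.

4. Break up the domes in about 1 mL of TrypLE per well and incubate at 37°C. Pipette and inspect every four minutes, stopping once most cells are single. Book enough time, because treated organoids can take thirty minutes, against two to four for untreated ones.

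5. Quench in 10 mL of cold wash medium and spin at 400 × g for five minutes. Repeat the wash if matrix remains.

6. Identify AT1-like cells by AGER, because AT2 cells persist. Report them as largely transitional. If any go to a membrane potential assay, rewarm them before dye loading and confirm an uncoupler response.

7. Before the real run, set dose and digestion time by live AGER-positive singlets per pilot dome. Compare the suspension with intact organoids stained for AGER and SFTPC, since digestion can destroy fragile cells or surface epitopes.

The health advantage rests on appearance, growth and handling, with no quantified viability gain. Validate surface AGER sorting yourself, and pilot any medium containing EGF in place of heregulin-1. Projects needing flat AT1 morphology should move treated cells to air–liquid interface culture on collagen I or invasin.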